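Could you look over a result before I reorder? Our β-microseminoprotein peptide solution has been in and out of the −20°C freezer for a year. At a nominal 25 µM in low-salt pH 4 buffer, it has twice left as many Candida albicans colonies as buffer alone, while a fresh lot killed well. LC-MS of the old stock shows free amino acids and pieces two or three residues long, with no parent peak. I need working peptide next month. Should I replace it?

Plates like yours arise when the peptide is either present but inhibited or no longer there. Inhibition is the concern with intact stored material, which can lose activity, probably by binding trace calcium, and regain it with equimolar EDTA. Your LC-MS result settles the matter, because the chain has been broken into tiny pieces. There is no intact peptide for calcium to mask, and a chelator cannot rejoin it. Your ordinary comparison with buffer gave the right answer, so go ahead and replace the stock without a rescue test.

Record killing for both runs as 100 × (1 − peptide colonies / buffer colonies), file the values with the spectrum, and retire the lot as degraded. When the replacement arrives, confirm its mass and test it in replicate beside your working lot. Use 25 µM peptide and about 10,000 cells in the same buffer for four hours at 37°C. Accept it if it performs comparably, and freeze it in sterile single-use aliquots to limit handling and contamination.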